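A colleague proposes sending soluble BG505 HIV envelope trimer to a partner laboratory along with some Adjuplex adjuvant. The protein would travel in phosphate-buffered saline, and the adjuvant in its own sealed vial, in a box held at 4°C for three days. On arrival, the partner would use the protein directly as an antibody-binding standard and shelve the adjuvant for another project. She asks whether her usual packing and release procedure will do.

An envelope trimer's antibody binding depends on the liquid it has been sitting in, as well as on time and temperature. That matters when BG505 is mixed with about 20% Adjuplex and held at 37°C. Its apex and receptor-binding site become undetectable within three days, and its trimer band disappears from native gels within five, even though the same protein withstands a week in warm saline. Someone preparing that mixture would need to follow it with antibodies and a gel, and stabilize the protein by glutaraldehyde cross-linking.

Here the two materials share only a box. The adjuvant stays sealed in another vial and never touches the protein, either in transit or during the assay. The relevant condition is therefore plain phosphate-buffered saline at 4°C, in which BG505 is fine for a week. Three days falls comfortably inside that period.

Cross-linking would bring no benefit and could reduce the very binding that the standard is meant to supply. She should pack and release the untreated protein as usual, and the partner should use it on arrival.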